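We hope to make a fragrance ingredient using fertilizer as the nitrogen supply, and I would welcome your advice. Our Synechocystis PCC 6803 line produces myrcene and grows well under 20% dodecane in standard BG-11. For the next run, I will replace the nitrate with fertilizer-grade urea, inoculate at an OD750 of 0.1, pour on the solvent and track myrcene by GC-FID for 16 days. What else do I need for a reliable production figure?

What catches my eye is that a very dilute culture will meet dodecane on urea, while your experience of its tolerance comes entirely from nitrate. In Cyanothece PCC 7425, that switch turns a nearly harmless overlay into an inhibitory one, and the lost growth costs more terpene than early capture saves. Whether Synechocystis behaves likewise is uncertain, so build the check into your run.

Wash the inoculum twice in nitrate-free medium and prepare nine urea flasks. Overlay three at once, overlay three after 72 hours, and leave three without solvent. Prepare a matching nitrate set at twice the molar concentration, since urea carries two nitrogen atoms.

Within each medium, divide the growth of overlaid flasks by that of the solvent-free ones. This distinguishes harm from dodecane from poor growth on the fertilizer.

Adopt the timing that yields the most myrcene per culture volume, counting what you removed in samples. If both timings inhibit growth, wait longer or inoculate more densely. If immediate addition does no harm, keep your original schedule.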